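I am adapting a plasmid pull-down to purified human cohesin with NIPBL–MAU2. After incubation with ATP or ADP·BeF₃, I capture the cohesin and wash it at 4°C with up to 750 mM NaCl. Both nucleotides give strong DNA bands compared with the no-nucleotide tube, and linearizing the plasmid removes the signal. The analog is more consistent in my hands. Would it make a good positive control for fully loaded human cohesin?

Your analog blocks hydrolysis, the loader is present, and every salt wash is cold. That combination can preserve a gripping intermediate, with DNA enclosed between the loader and SMC3 before it enters the main ring. Circles stay and linear DNA escapes, so your controls cannot distinguish it from full loading. It could explain the entire analog band.

Divide the washed beads equally in nucleotide-free buffer containing 500–750 mM NaCl. Hold one half at 32°C for 60 minutes and the other on ice, for every condition. Save the supernatants, wash again in cold high salt, rinse in about 100 mM NaCl and elute. Completed loading is twice the DNA in the warmed half divided by total input, judged against the no-nucleotide tube.

Those conditions come from fission yeast proteins, so run a time course with yours. Choose a time when the analog signal has stopped falling and the ATP signal remains. Confirm that cohesin stays bound, released DNA is intact, and cutting frees the surviving DNA. Use the warmed ATP sample as your positive control.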